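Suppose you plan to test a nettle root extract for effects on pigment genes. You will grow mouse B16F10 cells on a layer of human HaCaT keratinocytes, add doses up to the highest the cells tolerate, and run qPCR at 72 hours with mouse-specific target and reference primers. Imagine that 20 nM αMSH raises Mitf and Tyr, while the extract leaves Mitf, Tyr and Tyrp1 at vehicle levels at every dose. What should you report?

These B16F10 cells share their wells with keratinocytes.

**When can flat transcripts hide an active extract?** This can happen when B16F10 cells grow alone, even with a working positive control. Adding keratinocytes or a low dose of αMSH can reveal the response.

**Does that apply here?** No. Keratinocytes are already present, the primers read only mouse transcripts, and the doses reach the non-toxic limit.

**What is the conclusion?** Take the result as it stands, and report that the extract did not raise these three transcripts in co-culture at 72 hours.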